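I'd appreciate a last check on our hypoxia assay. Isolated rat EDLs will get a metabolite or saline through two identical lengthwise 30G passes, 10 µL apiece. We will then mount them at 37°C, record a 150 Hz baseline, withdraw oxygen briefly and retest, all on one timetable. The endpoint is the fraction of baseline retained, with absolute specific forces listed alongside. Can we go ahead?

Whenever a needle travels through long fibers, I ask where its damage will be counted, since one small puncture may disable a fiber from end to end. Probably for that reason, your two passes will remove roughly 30% of maximal specific force. If they came between the baseline and the retest, that loss would be mistaken for hypoxic injury.

Your baseline comes after injection, so it already includes the loss. Measured that way, untreated, needle-only and saline-injected EDLs retain much the same fraction after acute hypoxia despite their different starting forces. Your saline group is therefore a sound reference, and the absolute values will show how strong the muscles actually are. Run it as written, and compare retained fractions between metabolite and saline.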